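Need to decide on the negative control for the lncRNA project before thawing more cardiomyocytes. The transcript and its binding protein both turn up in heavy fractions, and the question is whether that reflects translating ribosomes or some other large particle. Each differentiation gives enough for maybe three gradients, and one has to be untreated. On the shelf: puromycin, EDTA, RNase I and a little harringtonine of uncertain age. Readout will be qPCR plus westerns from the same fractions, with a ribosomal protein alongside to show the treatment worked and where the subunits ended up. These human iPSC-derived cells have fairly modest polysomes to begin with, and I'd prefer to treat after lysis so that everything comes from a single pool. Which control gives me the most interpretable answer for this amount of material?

I'd use puromycin on live cells, even though it means splitting wells before lysis, because it selectively disrupts translating polysomes. From one differentiation, run:

- Untreated lysate, from two thirds of the wells, using half here.
- The other half with 30 mM EDTA, as a dissociation check.
- The remaining wells given 100 µg/ml puromycin for 30 minutes, with no cycloheximide beforehand.

If transcript and protein shift lighter with your ribosomal marker after puromycin, that supports association with translating ribosomes. An EDTA shift alone is ambiguous, since other particles need magnesium too. EDTA can also strip RPS10 and some RPLP0 from the subunits, so choose another marker, such as RPS6, and confirm subunit positions by 18S and 28S qPCR.

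Puromycin works after lysis, but typically needs warming and 500 mM KCl, which may strip your protein, so the third gradient would become a salt-only control. RNase I destroys your qPCR target, and the harringtonine is a gamble. Add spike-in RNA to each fraction before extraction.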